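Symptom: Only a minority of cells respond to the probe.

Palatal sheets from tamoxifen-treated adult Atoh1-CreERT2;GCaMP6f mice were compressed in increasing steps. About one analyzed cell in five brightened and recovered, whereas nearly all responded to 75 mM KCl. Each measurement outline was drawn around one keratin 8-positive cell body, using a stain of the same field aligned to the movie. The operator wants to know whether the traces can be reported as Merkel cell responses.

Both Merkel cells and their epithelial neighbors can respond to compression, so attribution depends on cell identity. Trouble arises when outlines follow Atoh1-CreERT2 fluorescence alone, which in adult oral tissue can mark mostly non-Merkel cells. That calls for checking the label against keratin 8 and usually switching to VGLUT3-Cre.

Here, every trace already belongs to a single keratin 8-positive cell. Calculate (F − F0)/F0 against baseline F0 as usual, and report Merkel cell responses. A responding fraction near one fifth is ordinary, and the KCl response supports viability.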